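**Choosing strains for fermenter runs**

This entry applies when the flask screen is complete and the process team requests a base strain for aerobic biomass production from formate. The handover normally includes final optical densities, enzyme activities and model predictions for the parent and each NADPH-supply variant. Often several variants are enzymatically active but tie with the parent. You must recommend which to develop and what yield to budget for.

1. **Retest active variants before ranking them.** Extra NADPH can add to formate's oxidative stress, so the screen may reject a useful enzyme. Experience differs across labs, so verify this for each host.
2. **Culture each variant and the parent with and without 10 mg/L butylated hydroxytoluene.** The treated parent reveals general stress relief. Use three or more clones and matched solvent, with serial passages and carbon-free controls to exclude growth on reserves.
3. **Score final biomass as I = (treated variant / treated parent) / (untreated variant / untreated parent).** Advance variants whose confidence interval for log I lies above zero and that beat the treated parent, since I alone could reflect merely repaired harm.
4. **Measure reactive oxygen species.** If protection leaves them high, a failure settles nothing.
5. **Confirm rescues by overexpressing cytosolic superoxide dismutase or glutathione reductase in both backgrounds.** This builds protection in. Recheck growth and oxidants, because combinations can backfire.
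6. **Budget from the finished strain's dry weight per formate consumed.** Higher optical density does not establish higher yield.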